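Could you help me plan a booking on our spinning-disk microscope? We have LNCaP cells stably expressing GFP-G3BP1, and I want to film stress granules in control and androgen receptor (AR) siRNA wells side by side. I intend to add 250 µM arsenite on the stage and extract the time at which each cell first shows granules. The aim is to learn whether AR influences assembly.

Filming suits your question, but change the treatment. The delay caused by AR siRNA disappears above about 100 µM arsenite, so even frequent frames at 250 µM would be looking under the wrong conditions.

1. Give both groups 24 hours of enzalutamide, beginning with 10 µM, and add 20 µM arsenite on the stage. The antagonist allows this otherwise insufficient dose to induce granules.
2. Record from addition through 75 minutes. In fixed LNCaP cells, knockdown lags at 30 and 60 minutes and catches up by 75, so compare the granule-positive fractions at those times as well as onset.
3. Film vehicle and single-agent wells, since a tagged line may have a different threshold. Only the combination should induce granules in control cells. If arsenite alone does, try lowering it first.
4. Keep one high-dose well per group to show that both can assemble granules, and verify the reporter's foci by staining for YB-1.
5. Repeat with an independent siRNA, because the known delay rests on just one, and check that major granule protein levels hold steady.

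If the curves separate and then meet, report slower assembly rather than dependence on AR.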